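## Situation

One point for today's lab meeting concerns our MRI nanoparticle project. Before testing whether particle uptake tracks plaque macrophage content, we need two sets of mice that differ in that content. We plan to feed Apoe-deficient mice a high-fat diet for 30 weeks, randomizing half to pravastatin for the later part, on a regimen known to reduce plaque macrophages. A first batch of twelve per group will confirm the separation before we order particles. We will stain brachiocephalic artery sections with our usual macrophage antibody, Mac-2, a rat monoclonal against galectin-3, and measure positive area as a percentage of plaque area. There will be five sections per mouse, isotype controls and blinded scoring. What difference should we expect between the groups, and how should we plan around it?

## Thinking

The straightforward expectation is a lower Mac-2 percentage with pravastatin. Assuming a between-mouse variation of 30%, twelve per group can reliably detect a reduction of about 35%, which is reasonable for a separation large enough to support imaging. Five sections limit sampling noise, while blinding and isotype controls address scoring bias and nonspecific binding. Statins lower cholesterol poorly in Apoe-deficient mice, but this regimen is known to reduce macrophages, so that objection falls away.

The remaining assumption is that Mac-2 stains the same share of macrophages in both groups. As a matter of known biology, galectin-3 is a regulated, secreted protein whose abundance varies with macrophage state, and matrix metalloproteinases cleave it. Advanced plaques are rich in these enzymes, and statins tend to suppress both them and inflammatory activation. After 30 weeks, untreated plaques could therefore contain many weakly stained macrophages, while treated plaques contain fewer macrophages that retain more galectin-3.

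Illustrative numbers show how easily these effects could cancel. If macrophages occupy 30% of untreated plaque and half stain, the readout is 15%. If treatment cuts them to 20% but three quarters now stain, the readout is again 15%. A slightly larger shift reverses the result. Alternatively, the drug could lower galectin-3 expression and exaggerate the separation. Neither isotype controls nor additional mice would reveal either distortion, because the antibody would be correctly reporting its antigen.

True macrophage content should fall, but the best guess for Mac-2 area is a smaller difference, quite possibly none or even an increase. Confidence in that direction is modest, while confidence that Mac-2 alone cannot settle the matter is high. The practical risk is abandoning a working model, or later comparing particle uptake against a macrophage subset.

The first batch should proceed, with adjacent sections stained for CD68 and that percentage designated beforehand as the primary measure. CD68 also marks some smooth-muscle-derived foam cells, but it does not depend on galectin-3 retention. Particles should be ordered if CD68 separates the groups, even if Mac-2 does not.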